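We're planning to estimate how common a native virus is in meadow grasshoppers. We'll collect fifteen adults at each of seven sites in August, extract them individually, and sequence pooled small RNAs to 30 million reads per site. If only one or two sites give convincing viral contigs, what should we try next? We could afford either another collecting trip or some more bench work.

Your measurement depends on what the animal does about the virus. Whenever detection rests on a reaction, cases that react weakly drop out, however real they are. In immunology, T cells can plainly recognise normal cells, as shown by granule release, while a cytokine test stays near background, probably because it needs more stimulation.

For you, the reaction is the cutting of viral RNA by the silencing pathway. Pools of field plants can look negative in deep libraries even when most or all members are RT-PCR positive, perhaps because that pathway is subdued. I can only suspect the same in grasshoppers, but it would make a widespread virus seem local, and another trip could repeat the error.

Choose the bench work, and don't use the strong sites to calculate a detection limit for the rest. Check primers against your contigs, then run RT-PCR on all seven pools with positive and negative controls, sequencing the products. Amplification from a blank site would show that sequencing missed viral RNA, though not that the virus replicates there. Test all fifteen animals from every pool that amplifies, and report the fraction positive with a binomial interval.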